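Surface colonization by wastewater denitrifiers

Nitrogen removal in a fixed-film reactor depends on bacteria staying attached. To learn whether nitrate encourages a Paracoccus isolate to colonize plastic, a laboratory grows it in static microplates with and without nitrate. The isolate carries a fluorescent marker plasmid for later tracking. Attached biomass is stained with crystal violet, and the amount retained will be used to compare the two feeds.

Before adding solvent, photograph each well from the side and from below, and score the waterline ring and the bottom film separately. Nitrate respiration may promote attachment mainly on the oxygen-poor bottom. Dissolving everything together adds the ring to that signal, and a heavy ring can make a doubling nearly disappear.

Include the plasmid-free isolate under both feeds, because even an empty vector can thicken the ring. How widely this happens across species is unknown, so let that comparison decide for your isolate. Where rings are modest, whole-well readings suffice.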